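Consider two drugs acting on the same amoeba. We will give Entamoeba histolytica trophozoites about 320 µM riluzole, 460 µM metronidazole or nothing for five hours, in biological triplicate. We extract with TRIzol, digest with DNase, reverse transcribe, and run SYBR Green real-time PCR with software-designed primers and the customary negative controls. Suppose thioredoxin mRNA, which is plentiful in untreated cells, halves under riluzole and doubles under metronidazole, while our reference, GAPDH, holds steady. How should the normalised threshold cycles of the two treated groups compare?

Let's follow the thioredoxin message from the amoeba to the curve. At harvest we have relative amounts of 0.5 with riluzole, 1 untreated and 2 with metronidazole. Drug-damaged cells may be lost, and some RNA stays behind in the TRIzol extraction, but those losses take GAPDH along too. Reverse transcription copies only part of each message, but that fraction should be similar across groups. Normalisation therefore preserves the ratios.

Could genomic DNA join our template? Most Entamoeba genes lack introns, so we can't count on primers to distinguish it from cDNA. However, we have digested with DNase, and a plentiful transcript should greatly outnumber surviving gene copies. If the no-reverse-transcriptase control comes up seven or more cycles later, DNA contributes under roughly 1%.

Next, SYBR Green lights up any double-stranded product, and an AT-rich genome can make primer design awkward. To flatten our differences, though, dimers or off-target products would have to rival the real amplicon at the threshold. They mainly compete when template is scarce, and halving an abundant message leaves it abundant. With a single melt peak and blank or very late no-template wells, we can set that aside.

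So we expect the ordinary result. Defining ΔCt as thioredoxin Ct minus GAPDH Ct, riluzole should be about one cycle above untreated and metronidazole about one cycle below, giving ΔΔCt values of +1 and −1. The riluzole group's normalised threshold cycle should thus be about two cycles higher than the metronidazole group's, reflecting fourfold less thioredoxin mRNA. At 90% amplification efficiency, that gap would widen only to about 2.2 cycles.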